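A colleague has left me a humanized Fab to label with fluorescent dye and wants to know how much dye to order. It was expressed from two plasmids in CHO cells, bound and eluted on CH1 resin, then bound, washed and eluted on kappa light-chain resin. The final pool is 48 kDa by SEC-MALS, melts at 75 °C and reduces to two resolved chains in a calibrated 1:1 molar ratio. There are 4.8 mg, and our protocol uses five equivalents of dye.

Can I count all of this protein as Fab? I would hesitate if it had come straight off the CH1 column. Some humanized heavy chains slip past BiP and are secreted as disulfide-linked Fd homodimers, even in a co-transfection. They bind that resin and look like Fab by light scattering, routine gels and thermal unfolding, so I would want an unreduced intact mass before trusting such a pool.

This pool was also captured through its light chain. An Fd homodimer has nothing for kappa resin to hold, and light-chain dimers would already have passed through the CH1 column. That argument rests on resin specificity, but the measured chain ratio backs it up. With Fd:light at R = 1, the dimer fraction (R−1)/(R+1) is zero within assay precision.

I can do the ordinary calculation. Dividing 4.8 mg by 48,000 g/mol gives 100 nmol of Fab, so five equivalents is 500 nmol of dye. I will order enough for that, label as usual, remove free dye, and check the degree of labeling and binding.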